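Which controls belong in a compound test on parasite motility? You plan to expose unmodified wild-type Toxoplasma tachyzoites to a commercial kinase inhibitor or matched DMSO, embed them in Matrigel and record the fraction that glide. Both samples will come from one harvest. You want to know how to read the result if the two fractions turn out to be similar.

Similar fractions can mislead when an engineered line is impaired before treatment, as with mNeonGreen-degron-tagged CDPK2A, whose low gliding baseline hides the effect of depletion. Such lines need their untagged parent alongside. Your parasites are unmodified, so the DMSO sample already provides the normal baseline and there is no tag to control for. Compare inhibitor with DMSO over at least three biological replicates. If the controls glide normally and the fractions agree, report no detectable effect at that concentration and exposure time.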